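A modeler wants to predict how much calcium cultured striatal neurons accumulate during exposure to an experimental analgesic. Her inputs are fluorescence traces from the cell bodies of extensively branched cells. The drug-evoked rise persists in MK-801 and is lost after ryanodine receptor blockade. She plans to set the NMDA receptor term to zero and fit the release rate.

Somatic fluorescence samples one compartment, whereas calcium enters across the whole neuron:

Total influx = somatic influx + neurite influx.

The somatic signal reflects local release, local entry, and whatever spreads inward from neurites. When release dominates, store blockade abolishes it and MK-801 changes little. Neurite influx, the likely hidden term, remains undetermined and may be large.

Before zeroing anything, she should therefore measure neurites and total cellular area separately at several drug concentrations, then check negative results with ⁴⁵Ca uptake:

NMDA receptor-dependent uptake = (drug − vehicle) − (drug with MK-801 − MK-801 alone).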